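Put one mutation into a reconstructed ancestral protein, see it gain its descendants' function, and you might hastily announce how that function evolved. But with few sequences sampled, later independent changes can be mistaken for one early event. The mutation still works, and alternative reconstructions from those sequences can still agree. None of these checks escapes the original sampling.

That is the general danger: support piles up without ever testing the doubtful step. Now let's take it to yeast.

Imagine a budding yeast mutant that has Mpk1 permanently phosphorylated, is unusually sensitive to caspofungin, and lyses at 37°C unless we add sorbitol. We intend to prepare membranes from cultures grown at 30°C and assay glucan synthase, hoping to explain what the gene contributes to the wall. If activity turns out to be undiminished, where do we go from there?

You may want to try chitin synthase. But ask what our phenotypes have in common. Like those reconstructions, they draw on one source of information, in this case wall stress. A bad wall is sufficient to explain them, just as the mutation was sufficient, but it needn't be what happened. Trapped glycerol produces the same trio through excess turgor, acting on a wall that appears fortified. We could assay enzyme after enzyme while believing the reverse of the truth.

The evolutionist can gather more sequences, but we need different kinds of measurement. Put washed log-phase cells in water with 150 µg/ml Zymolyase 20T and follow their optical density, alongside wild type and tubes without enzyme. Measure the glycerol inside unstressed cells. Then knock out both GPD1 and GPD2 to stop its synthesis. Return to wall enzymes if the mutant digests rapidly, has ordinary glycerol levels and keeps its phenotypes.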